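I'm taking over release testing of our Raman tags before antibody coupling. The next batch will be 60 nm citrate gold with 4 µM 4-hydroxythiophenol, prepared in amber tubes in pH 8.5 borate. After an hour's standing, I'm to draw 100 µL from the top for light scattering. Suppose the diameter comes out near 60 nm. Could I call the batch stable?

I'd be altering the surface of a charge-stabilised material and then examining only what stays afloat. When a coating weakens repulsion, the casualties sink, and a few survivors can give a perfectly normal size.

Here the thiol displaces citrate, and amber plastic would hide the sediment. Hydroxy precipitates this gold rapidly, so I could approve a tube with almost nothing left to conjugate.

The water-friendly substituent offers no assurance. What predicts stability is the Hammett constant: donors such as hydroxy (σp −0.37) cause aggregation, while electron-withdrawing groups protect the negative charge, probably because more thiol binds ionised. I'll ask that we shortlist nitro, cyano and trifluoromethyl, all above 0.5, and select among them by spectrum. For release, I'll spin and resuspend in clear tubes, then require red colour, no black deposit, and absorbance near 539 nm matching an uncoated control handled the same way.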